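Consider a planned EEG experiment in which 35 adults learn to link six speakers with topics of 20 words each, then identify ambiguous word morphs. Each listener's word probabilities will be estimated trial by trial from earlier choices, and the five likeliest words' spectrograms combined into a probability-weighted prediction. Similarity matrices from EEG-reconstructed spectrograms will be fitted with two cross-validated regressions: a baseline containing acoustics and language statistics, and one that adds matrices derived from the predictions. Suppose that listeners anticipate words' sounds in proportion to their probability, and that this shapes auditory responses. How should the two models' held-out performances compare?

The added matrices will help if they track something in the EEG that acoustics and language statistics miss. Under your supposition they should, because the anticipated sound varies with the speaker and the listener's history even when the morph is unchanged.

The first thing I would check is how much the five-word cutoff discards. As a rough illustration, if probabilities over 20 words fall as one over rank, the top five hold about 63% of the probability. However, the distinctive part of an averaged spectrogram depends on squared weights, provided that words deviate roughly independently from the common speech spectrum. The top five hold about 92% of that variance against 8% for the other fifteen, giving a correlation near 0.95 with the full prediction. Even with completely flat probabilities, five words would retain a correlation of roughly 0.5. Truncation therefore weakens the predictor, but would have to make it almost unrelated to the true expectation to erase its advantage.

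The other question is whether learning is too slow or saturates too early. There are 120 words, so sampling each once takes at least 120 trials, and early estimates will be coarse. Over several hundred trials they should become useful. If they then level off, the six speakers still predict different sounds, so the predictor keeps its variation. Averaging five equally weighted words shrinks their distinctive features to roughly 45% of one word's amplitude, against 22% for twenty, which makes the effect modest without abolishing it.

I would expect the model with the prediction matrices to outperform the baseline on held-out data, by a small margin given EEG noise. Cross-validation means that extra terms earn no automatic reward. Repeating the fit with ten or all twenty words is a cheap check, and should alter the size of the gain more than its direction.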